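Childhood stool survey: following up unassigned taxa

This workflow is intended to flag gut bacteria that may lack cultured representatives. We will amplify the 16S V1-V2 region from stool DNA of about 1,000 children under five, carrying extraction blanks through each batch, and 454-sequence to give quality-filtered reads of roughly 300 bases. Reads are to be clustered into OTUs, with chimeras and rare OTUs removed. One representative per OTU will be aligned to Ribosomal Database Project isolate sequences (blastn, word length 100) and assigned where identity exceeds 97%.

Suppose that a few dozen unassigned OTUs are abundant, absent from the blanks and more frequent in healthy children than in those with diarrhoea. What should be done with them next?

Let's follow one 16S molecule. Once extracted, its sequence stays fixed through storage, picks up occasional errors in PCR and sequencing, and then needs 100 consecutive matching bases to find its relatives.

Could a known organism fail that step? With two differences in 300 bases, a long enough stretch essentially always survives. With three scattered randomly, it survives roughly 95% of the time, and with six to eight, roughly a third to two thirds of the time. Abundant OTUs usually have accurate representatives, and cultured species usually match closely, so we would lose some borderline matches, but hardly explain dozens of abundant OTUs.

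We should also ask whether its owner was cultured but never entered this database. That is plausible for some, so unassigned means only a candidate for being uncultured.

We can therefore pursue these as real candidates. We first search them against current isolate and genome collections with a short word length, which settles both questions cheaply, and place the remainder phylogenetically. Then we confirm the health association by specific qPCR, accounting for age and stool dilution, recover full-length 16S or genomes from rich samples, and attempt anaerobic culture from fresh stool protected from oxygen. Depletion during diarrhoea alone would not show that they protect.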